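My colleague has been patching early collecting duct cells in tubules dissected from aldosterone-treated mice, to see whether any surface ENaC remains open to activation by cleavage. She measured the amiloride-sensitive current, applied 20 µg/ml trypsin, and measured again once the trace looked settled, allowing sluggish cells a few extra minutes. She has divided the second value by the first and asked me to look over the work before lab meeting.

These ratios mix two errors. Trypsin's effect typically crests within 3–5 minutes and fades, so a settled trace can miss it. Meanwhile, collecting duct current grows spontaneously, and her sluggish cells had the longest to accumulate that false response.

She should record again, cycling amiloride off and on every two minutes. For every cell, she should divide the amiloride-sensitive current three minutes after the switch by that one minute before it. From each trypsin ratio, she should then subtract the average ratio of mock-switched cells from the same segment of aldosterone-treated mice.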